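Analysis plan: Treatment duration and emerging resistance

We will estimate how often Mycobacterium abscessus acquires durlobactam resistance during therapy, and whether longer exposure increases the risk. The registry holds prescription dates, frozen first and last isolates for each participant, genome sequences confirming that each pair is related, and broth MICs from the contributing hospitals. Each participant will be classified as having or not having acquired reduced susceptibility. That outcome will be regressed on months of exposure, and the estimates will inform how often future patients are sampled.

The outcome will come from new agar dilution MICs for every pair, including those unchanged in broth. PonA1 loss can raise the agar MIC over sixteenfold while moving the broth MIC twofold at most, so registry values could undercount resistance and obscure any association with exposure.

Pairs will be tested together on 7H10 containing twofold durlobactam dilutions through at least 128 mg/L, and read at five days. An independently repeated last-to-first ratio of at least four will define an event. Because the supporting evidence involves one laboratory strain background, we will also tabulate agreement between formats.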